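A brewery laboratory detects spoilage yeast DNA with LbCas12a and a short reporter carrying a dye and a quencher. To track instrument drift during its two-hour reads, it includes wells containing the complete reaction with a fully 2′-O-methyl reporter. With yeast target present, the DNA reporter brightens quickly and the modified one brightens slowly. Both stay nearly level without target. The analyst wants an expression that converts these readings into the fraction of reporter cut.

Begin with the two states of a reporter. An intact molecule glows faintly because quenching is imperfect, while a cut molecule glows brightly because dye and quencher have separated.

Let F0 be the signal when all molecules are intact, measured with the same reporter without target. Let Fmax be the signal when all are cut, approximated by an equimolar, fully digested DNA reporter with identical labels. If a fraction x is cut, the two populations add:

F = (1 − x)F0 + xFmax.

Rearranging gives:

x = (F − F0)/(Fmax − F0).

Now suppose the modified control is used in place of F0. If a fraction c of that control is cut, and the baselines are similar, it reads F0 + c(Fmax − F0). The calculation then returns (x − c)/(1 − c), which understates any incomplete digestion unless c is zero.

Activated LbCas12a cuts reporters made entirely with 2′-O-methyl or phosphorothioate, so c grows over time. This explains why the brewery's apparent drift requires target. Partial substitution with locked nucleic acid (LNA) slows cutting or favors certain sites, but still leaves c above zero. Among these chemistries, only LNA at every nucleotide gives complete protection.

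The evidence is narrow and other laboratories' findings are mixed, so measure c for the replacement:

1. Prepare 50 nM Cas12a and 50 nM guide at 37 °C, with and without 20 nM target.
2. Follow 200 nM all-LNA and DNA reporters in separate wells beyond two hours.
3. Apply the expression for x. Require the LNA value to remain within noise of zero as the DNA value climbs strongly.
4. Repeat with 500 nM reporter, stopping timed aliquots at 65 °C for 10 minutes. On a 20 percent polyacrylamide, 8 M urea gel, require a lasting full-length band without fragments.

A control that passes can be used to track drift.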